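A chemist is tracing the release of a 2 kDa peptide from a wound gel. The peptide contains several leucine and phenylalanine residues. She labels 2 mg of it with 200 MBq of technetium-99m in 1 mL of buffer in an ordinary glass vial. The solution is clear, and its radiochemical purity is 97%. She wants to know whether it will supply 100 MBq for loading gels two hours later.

A hasty calculation would write off four fifths of this batch and call for activity she does not need. Deriving the delivered amount shows why.

Labeled and unlabeled peptide divide between the liquid and the wall. If they behave alike, and the wall holds mass w out of total mass m, then recovery = 1 − w/m, apart from leftover droplets. Only the correctly labeled fraction is useful, and it decays while waiting. Therefore, usable activity = starting activity × recovery × radiochemical purity × decay factor.

When m is about 5 μg and the peptide has hydrophobic residues, a few micrograms on the glass can be most of the product. That is when silanized vials and added carrier help.

Here m is 2000 μg. Even 20 μg on the wall would cost only 1%, so the usual calculation applies. With a six-hour half-life, the decay factor is 2^(−2/6) = 0.79, giving 200 × 0.97 × 0.79, or about 150 MBq. She can keep her vial, assay the syringe as usual and load the gels.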